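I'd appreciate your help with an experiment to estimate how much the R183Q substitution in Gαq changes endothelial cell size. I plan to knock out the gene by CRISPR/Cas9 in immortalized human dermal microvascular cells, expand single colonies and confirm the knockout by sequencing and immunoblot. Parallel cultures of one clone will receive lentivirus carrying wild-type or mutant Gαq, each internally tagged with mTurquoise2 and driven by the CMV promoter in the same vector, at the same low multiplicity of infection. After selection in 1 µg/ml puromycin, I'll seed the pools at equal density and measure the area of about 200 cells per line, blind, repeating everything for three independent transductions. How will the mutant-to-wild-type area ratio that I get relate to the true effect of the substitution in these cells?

Your comparison depends on the two pools differing only in the substitution, and the design does most of that work. Using one knockout clone makes clonal quirks and off-target edits common to both arms. The tag, promoter and selection are shared, and pooling averages over integration sites.

The first thing I'd consider is Gαq dose. At the same low multiplicity, most transduced cells carry one copy, so expression should be similar. The mutant would have to be markedly less stable, or its high expressers strongly selected against, to distort the ratio much, and nothing you describe indicates that. CMV may also give more protein than the native locus, which could enlarge the effect of an activating mutation. That mainly limits extrapolation to heterozygous cells in a lesion. You can assess both points with the tag, by comparing area at matched mTurquoise2 intensity, and with a blot beside the parental line.

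The other possibility is that untransduced cells survive selection. This would matter if your immortalization or Cas9 vector had left puromycin resistance behind, because at low multiplicity most cells would then lack Gαq and the ratio would collapse towards one. Otherwise, 1 µg/ml is a normal working dose for endothelial cells, and even 5% survivors would trim the measured difference by only about 5%. You give no reason to suspect prior resistance, and a dead untransduced well plus fluorescent pools would settle it.

I expect your ratio to be a fair estimate of the substitution's effect in these cells, at the expression level you achieve, with no substantial built-in bias in either direction. Go ahead as planned, measuring both pools at the same time after seeding and while they are subconfluent, so that crowding doesn't limit spreading. Report the result as a change in spread area, since it needn't imply the same change in volume.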